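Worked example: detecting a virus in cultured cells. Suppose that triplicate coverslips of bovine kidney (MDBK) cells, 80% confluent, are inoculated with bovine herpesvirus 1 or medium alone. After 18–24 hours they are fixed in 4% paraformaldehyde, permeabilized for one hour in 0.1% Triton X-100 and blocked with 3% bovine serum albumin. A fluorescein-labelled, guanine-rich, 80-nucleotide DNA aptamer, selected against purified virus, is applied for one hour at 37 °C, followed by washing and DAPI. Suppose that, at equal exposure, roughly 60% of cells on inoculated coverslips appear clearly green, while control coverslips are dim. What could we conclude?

Let's follow the target first. Over 18–24 hours, the virus replicates and fills infected cells with structural proteins. Free virions and detached cells leave with the washes, while paraformaldehyde retains much of the cell-associated protein. Triton opens the cells and strips lipid, so some envelope target could be lost. That would weaken staining rather than create it, and we evidently have ample signal.

Now we follow the aptamer. It can wash away, bind its target or stick to something else, and albumin won't block every DNA-binding site. Could ordinary sticking explain the green cells? It would have to be strong on inoculated coverslips yet weak on identically fixed and permeabilized controls. The dim controls argue directly against that, as they do against free fluorescein being responsible.

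Infection does add possible destinations, however. Herpesviruses make a single-stranded DNA-binding protein and redistribute host proteins such as nucleolin, which binds guanine-rich DNA. Medium-only controls cannot exclude these partners. They would need to retain substantial binding after fixation to account for the signal, which is possible, although selection against purified virus favours a virion component. Either route would still mark infection, so this limits our claim about the molecular target.

Finally, we follow the light. Rounded, damaged cells can look brighter, but autofluorescence alone is unlikely to make most cells clearly green against dim controls. An unstained inoculated coverslip would check that.

We can conclude that the aptamer distinguishes infected from uninfected MDBK cultures under these conditions, most plausibly by binding viral material. The 60% is the stained fraction of cells still attached, so it isn't a titre or necessarily the infected fraction. To claim sequence-specific recognition of bovine herpesvirus 1, we would add a scrambled, similarly guanine-rich probe, viral antibody co-staining and cells infected with another herpesvirus.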